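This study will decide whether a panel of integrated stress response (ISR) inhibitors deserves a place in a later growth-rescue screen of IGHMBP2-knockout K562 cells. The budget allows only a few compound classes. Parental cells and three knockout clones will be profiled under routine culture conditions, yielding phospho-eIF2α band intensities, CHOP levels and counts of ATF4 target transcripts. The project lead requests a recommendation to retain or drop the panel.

These measurements arise on either side of ATF4 translation: eIF2α phosphorylation promotes it, and target transcription follows it. In IGHMBP2-knockout K562 cells, readouts of that middle step increase modestly while the flanking markers show no detectable gain. Dropping the panel on those markers could discard a relevant class, so the recommendation will rest on a translation reporter.

**Preparation.** All lines will receive a lentiviral vector in which CMV drives mApple preceded by the two ATF4 upstream open reading frames (uORFs), while another CMV promoter drives EGFP. Transduction will remain under 50%, followed by identical sorting. Overnight exposure to 250 nM thapsigargin will verify detection of large responses only.

**Acquisition.** Every line will spend 24 hours in DMSO or 500 nM ISRIB, an ISR inhibitor. We will record at least 4,500 cells per sample on each of four days and express median mApple/EGFP relative to same-day parental cells in DMSO.

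**Primary test.** Log ratios will be tested for a genotype-by-treatment interaction. Parental cells also respond mildly to ISRIB, and a greater knockout response is unproven, so a decline in treated knockouts alone will not count.

**Controls.** Constitutive GFP is lower in these knockouts, so both channels will be reviewed. A difference confined to EGFP must disappear with mutated uORFs to qualify as an ATF4 effect. IGHMBP2-TagBFP will be compared with TagBFP alone to test dependence on gene loss.

**Interpretation.** Faint, sustained eIF2α phosphorylation is the likely mechanism, although this design cannot distinguish it from altered reinitiation. Any growth benefit remains for the screen to test.

**Decision.** An elevated ratio with a gap significantly narrowed by both ISRIB and re-expression will be considered consistent with a mild ISR, and the panel retained. Matching ratios from an inducible reporter will be recorded as no detectable activation. Other outcomes will be reported without pathway assignment. In those last two cases, other compound classes will take priority.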